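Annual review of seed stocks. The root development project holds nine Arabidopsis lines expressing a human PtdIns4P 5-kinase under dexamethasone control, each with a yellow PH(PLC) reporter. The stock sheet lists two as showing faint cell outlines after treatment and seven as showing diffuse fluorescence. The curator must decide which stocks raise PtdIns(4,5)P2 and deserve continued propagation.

1. Keep all nine for testing, because PH(PLC) can remain diffuse in roots despite an enormous PtdIns(4,5)P2 increase.
2. Quantify lipids by ³²P labeling and thin-layer chromatography in every stock and the parent, induced and mock, in triplicate. This readout does not depend on sensor binding.
3. Propagate stocks whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response. Mock levels should match the parent, since elevated ones suggest leakiness.
4. Treat departure of PH(FAPP1) from the plasma membrane as support only, because it reports substrate loss.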